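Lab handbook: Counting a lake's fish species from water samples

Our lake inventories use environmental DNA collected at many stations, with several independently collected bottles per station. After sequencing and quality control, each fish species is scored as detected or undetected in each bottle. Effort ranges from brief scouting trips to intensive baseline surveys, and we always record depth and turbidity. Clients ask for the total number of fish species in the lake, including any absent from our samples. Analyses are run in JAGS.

1. Fit a pilot multispecies occupancy model augmented with all-zero species. Richness N is the sum of their inclusion indicators and those of the observed fish. Use Beta(0.001, 1) for inclusion and normals with SD about 2.25 for logit-scale community means, because uniform inclusion and very wide normals more often yield enormous intervals.

2. Estimate completeness, which governs how to read everything else. For S stations, J bottles, occupancy ψ and detection p, average [1 − ψ(1 − (1 − p)^J)]^S over the fitted community distributions. This gives the share missed.

3. If that share is negligible, be ready for R-hat for N above 1.5, even infinite. Our best surveys are the most vulnerable, because their indicators mix very slowly, and longer runs are no assured remedy. One untested explanation is that an indicator can flip only while its species occupies no sampled station, which is rare for a widespread included species. Other samplers, priors or parameterizations may behave differently, so check their traces too.

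4. For these thorough surveys, vary the starting indicators, view N chain by chain, and evaluate hyperparameters separately, as they usually converge. Tell the client about persistent sticking, because chains parked at the observed count look deceptively certain.

5. If over about 15–20% were missed, present N only as a sign of possibly overlooked fish. Such fits generally mix better but are imprecise and often too high.

6. Add all-zero species until under 1% of draws fall in the top tenth of the range from the smallest sampled N to the ceiling. This keeps an arbitrary limit from truncating the answer. Alternatively, cap N at the known regional fish pool.

7. Refit with other priors and covariates, since omitting a relevant predictor can give a precise underestimate. Inspect the low end of fitted detectability as well. Too heavy a tail inflates N even in thorough surveys, and too light a tail deflates it. Nothing can exclude a group of almost undetectable fish.

8. When the client can do without N, use a fixed species list, which can run considerably faster.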